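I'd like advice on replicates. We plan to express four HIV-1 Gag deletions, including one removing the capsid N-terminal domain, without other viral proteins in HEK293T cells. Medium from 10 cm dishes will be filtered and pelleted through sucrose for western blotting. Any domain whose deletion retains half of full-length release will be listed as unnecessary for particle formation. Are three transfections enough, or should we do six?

Before choosing a number, consider that your threshold converts all of a recovered signal into one kind of object. If something else carries that signal, the estimate is too high in every replicate. People measuring DNA:RNA hybrids meet this when their antibody also binds double-stranded RNA, giving a reproducible pattern that may owe little to hybrids.

Your antibody recognizes Gag correctly, but cannot tell how it is packaged. Aggregates on shed membrane probably pass the filter and sediment too, so six transfections could simply make you more confident in a wrong list.

Gag missing that capsid domain can look efficiently released while making no recognizable particles. I can't say whether your other deletions will do this, so spend the extra effort on electron microscopy. Start with three independent transfections, including full-length Gag and empty vector, and fix cells from each at about 48 hours. Section every mutant, especially those that pass your threshold, and seek spherical buds and free particles. Where a good band accompanies only dense membrane patches, examine the pellet as well. Until then, list your results as "release of pelletable Gag".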